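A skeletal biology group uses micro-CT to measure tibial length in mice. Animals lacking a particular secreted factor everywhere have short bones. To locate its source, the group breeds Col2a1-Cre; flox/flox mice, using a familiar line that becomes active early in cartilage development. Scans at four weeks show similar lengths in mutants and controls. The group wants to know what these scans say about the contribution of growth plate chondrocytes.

Start with what produces a bone's length. It responds to the factor available, which depends on how many cells can still make it.

Each chondrocyte begins with two working alleles. Let p be the fraction of alleles deleted, n the fraction of cells that have lost both, and h the fraction that have lost one. Counting alleles gives p = n + h/2.

Since h cannot be negative, n ≤ p. Since n + h ≤ 1, substitution gives n ≥ 2p − 1. Therefore:

max(0, 2p − 1) ≤ n ≤ p.

At p = 0.8, between 20% and 40% of cells retain a working copy, and their secretions may sustain the rest. Normal length is thus compatible with either no requirement or insufficient deletion. Early onset does not fix p, which depends on both driver and allele. A later driver can therefore expose a defect that the early one hides. The procedure follows from this.

1. Measure p in sorted chondrocytes during growth, or map loss with a probe inside the floxed exon. A reporter measures a different locus.
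2. Repeat with an independent cartilage driver, such as inducible Acan-CreERT2, including Cre-only controls given the same tamoxifen. If deletion is partial, consider flox/null animals, which need only one recombination per cell.
3. Measure the traits altered in the global knockout at several ages, emphasizing growth after induction, and report the fraction of animals affected.
4. If the drivers disagree, compare their efficiencies and expression domains, since deletion outside cartilage could explain the difference.
5. Until timely, near-complete loss is shown, report: "No length defect was detected in Col2a1-Cre; flox/flox mice at four weeks. Deletion may be incomplete, so a requirement in chondrocytes is not excluded."

The bounds are exact, but laboratories differ on how often hidden phenotypes turn up. Measure p in your own cross to see whether the concern applies.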